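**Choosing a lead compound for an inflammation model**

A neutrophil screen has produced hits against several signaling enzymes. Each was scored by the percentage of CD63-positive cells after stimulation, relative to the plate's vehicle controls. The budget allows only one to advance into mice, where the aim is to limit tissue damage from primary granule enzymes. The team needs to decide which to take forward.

**Possible problem:** The best blocker may look mediocre in this screen. Because other vesicles carry CD63, a hit can abolish enzyme release yet leave roughly half the staining. A hit against another pathway may show no such gap. A compound that lowers resting CD63 also gets undeserved credit against plate controls.

**Remedy:** Retest the candidates, including the middling ones, on released cargo.

1. Plate unstimulated and stimulated cells for every compound and for vehicle.
2. Chill, spin and measure supernatant myeloperoxidase (MPO) by ELISA.
3. Stain the intact cells for CD63, a neutrophil marker and viability. Discard toxic conditions, which leak MPO.
4. Subtract each condition's own unstimulated value to get its rise. Percent inhibition is 100 × (1 − compound rise / vehicle rise), calculated per experiment and readout.
5. Choose on MPO inhibition averaged over three or more independent experiments, treating gaps within noise as ties.

**If the readouts conflict:** Trust the cargo, ideally confirming with elastase. The discrepancy has little evidence behind its size, so it cannot be used to rescale the old scores.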